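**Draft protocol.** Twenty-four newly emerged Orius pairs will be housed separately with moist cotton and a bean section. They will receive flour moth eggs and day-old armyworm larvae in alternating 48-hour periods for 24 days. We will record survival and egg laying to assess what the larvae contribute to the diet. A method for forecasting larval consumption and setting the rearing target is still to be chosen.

**Comments.** Each period on the test food follows one on a better food. Physiological states persist across such transfers, so performance cannot be forecast from current conditions alone. For unexplained reasons, a Bordetella mutant with one remaining respiratory oxidase either grows or fails in the same broth depending on which agar it came from.

Here the bugs come from eggs. A forecast based on larvae alone would be two to three times too high, and good fecundity might be credited to prey that were scarcely eaten. Orius can largely bridge two days, probably on stored nutrients, taking about a third as many larvae even when they are the only prey.

1. Measure consumption on larvae alone and multiply by 0.3 as a first estimate per larval period.
2. Pilot several cycles, starting half the pairs on each food and correcting counts with predator-free dishes.
3. Include eggs alternating with no prey. Similar fecundity there would mean that larvae add little.
4. Rear for the surplus you will offer, but expect total consumption near 15% of that on larvae alone.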